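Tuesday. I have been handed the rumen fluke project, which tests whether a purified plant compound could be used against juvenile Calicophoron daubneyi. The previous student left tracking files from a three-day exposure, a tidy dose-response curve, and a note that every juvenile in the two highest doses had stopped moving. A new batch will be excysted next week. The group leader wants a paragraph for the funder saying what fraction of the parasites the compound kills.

Above all, I need to stain next week's juveniles for viability straight after their final tracking run. Liver fluke juveniles can be utterly still for days and remain alive, even at roughly a thousand times the motility IC50. I have no reason to assume stillness means death in rumen flukes, however good the curve looks.

I'll borrow the Fasciola recipe, starting with three washes in phosphate-buffered saline at 37°C. Then come fluorescein diacetate at 0.5 µg/mL and propidium iodide at 4 µg/mL, for 20 minutes in the dark at 37°C. Since this is another species, I must first check that solvent-treated juveniles turn green and heat-killed ones red. I'll count green-only as viable and red-only as dead, keep doubtful ones in their own column, and calculate 100 × viable / examined for each dose and replicate.

The old files can't be converted into deaths. If the paragraph is due first, it will read: "The compound abolished motility at the two highest doses. Survival has not been determined, and staining is planned."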